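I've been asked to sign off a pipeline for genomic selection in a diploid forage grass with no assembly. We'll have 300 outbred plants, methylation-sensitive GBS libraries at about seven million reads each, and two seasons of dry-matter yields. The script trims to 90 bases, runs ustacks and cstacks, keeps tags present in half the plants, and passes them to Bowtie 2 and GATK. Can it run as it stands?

I notice that every marker has to survive one step where 300 lists become one, and nothing checks what comes out against what went in. A merge like that can finish normally while leaving much behind, and a smaller table still looks like a perfectly good table.

For us that step is cstacks. It can lose most of the shared tags in plant GBS, and generous depth adds to the risk. Perhaps accumulated read errors make deep loci look like repeats, but I can't treat that as known. With too few markers our predictions could be weak, and we might decide that genomic selection isn't worthwhile in this grass.

I'll change the script before approving it. Each consensus sequence gets a unique name including its plant ID, and all go into one FASTQ with constant high qualities. That goes through ustacks again, with `-m 1` because each record is a locus, and `-M 2 -N 4` because the plants are outbred. I'll keep clusters with at least 150 distinct plants, and verify that they cover nearly everything cstacks reports as shared.

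The script also needs a step between the presence filter and Bowtie 2, or leftover allelic pairs will divide the reads and hide heterozygotes. I'll add all-against-all blastn there, keeping one tag from each group at least 98% identical.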